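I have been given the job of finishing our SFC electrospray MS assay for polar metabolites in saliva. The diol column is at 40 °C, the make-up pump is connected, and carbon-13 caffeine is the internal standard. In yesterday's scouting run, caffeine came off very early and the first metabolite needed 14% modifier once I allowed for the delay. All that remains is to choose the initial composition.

I will start at 10%, just under what the first metabolite needs. Going lower to retain caffeine would put it in CO2-rich effluent, where the spray can pulse despite make-up. Its area could then jump around at a perfectly steady retention time, and every ratio would inherit the noise. Since 10% is only lightly supported, I will compare area and ratio precision over six spiked-saliva injections each at 10% and 2%. I also need the early metabolites resolved. If caffeine joins the solvent front or still adds scatter, I will use a standard eluting among them.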